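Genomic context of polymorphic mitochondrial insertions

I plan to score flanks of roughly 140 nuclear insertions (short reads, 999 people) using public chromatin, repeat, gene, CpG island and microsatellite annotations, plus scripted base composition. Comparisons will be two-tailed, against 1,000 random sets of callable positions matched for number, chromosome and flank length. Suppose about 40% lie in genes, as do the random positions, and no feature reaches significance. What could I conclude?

A null result depends on whether the random sets could conceal a real preference. That would happen if they were matched on the property being tested, such as GC content, or drawn from regions where insertions could never be detected. Here, matching for number, chromosome and flank length leaves local features free to differ, while using callable positions removes most of the mappability bias. A thousand sets resolve two-tailed probabilities to about 0.002, which is ample for a 0.05 threshold. The procedure is therefore unlikely to erase a strong preference, and disagreement with earlier work would not itself indicate a fault.

The number of insertions sets the more relevant limit. With 140 sites and a 40% genic background, the standard error is about four percentage points. A shift of roughly 12 points would usually be detected, whereas a shift of five would usually be missed. For features covering around 1% of the genome, such as CpG islands, only one or two direct hits are expected, so even complete avoidance could go unnoticed.

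The supported conclusion is that these polymorphic insertions show no strong preference for the tested features and fall in genes about as often as chance predicts, at roughly 32–48% with 95% confidence. This is consistent with broadly random placement within the callable genome, at the flank scale examined. Modest biases, avoidance of rare features and behaviour in uncallable repeats remain open, and the sites represent insertions that survived selection.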